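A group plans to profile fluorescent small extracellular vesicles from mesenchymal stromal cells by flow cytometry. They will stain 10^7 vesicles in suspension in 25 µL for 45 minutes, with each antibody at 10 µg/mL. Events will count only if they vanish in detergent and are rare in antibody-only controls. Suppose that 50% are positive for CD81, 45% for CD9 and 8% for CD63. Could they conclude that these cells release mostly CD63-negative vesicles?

Model answer: Antibody aggregates are the obvious suspect in such assays, but the detergent and antibody-only controls guard against counting them.

The weak point is that absence is being inferred from a single combination of volume and particle number. A negative particle may lack the target or may simply be underlabelled. Because labelling can fall short for one target while succeeding for others, good signals elsewhere in a panel can't distinguish these possibilities.

Here the two high percentages could lend false credibility to the low one, and a staining limitation could be reported as stromal cell biology. In melanoma vesicles at this input and antibody concentration, a 25 µL reaction can yield about fourfold less CD63 positivity than a 100 µL reaction, with no change in CD81 or CD9. The cause is unsettled, so the same loss in stromal vesicles is only a suspicion, and the 8% can't be corrected by multiplication.

The conclusion must wait for a test of volume and input for each marker. The group should compare 25 with 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating against isotypes at each dose. Merely doubling the concentration is inadequate, since that can fail even when labelling is incomplete. A rise with more volume or fewer vesicles would expose an undercount. If none of the three changes raises the percentage, they can report that few vesicles carry detectable CD63 over the range tested.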